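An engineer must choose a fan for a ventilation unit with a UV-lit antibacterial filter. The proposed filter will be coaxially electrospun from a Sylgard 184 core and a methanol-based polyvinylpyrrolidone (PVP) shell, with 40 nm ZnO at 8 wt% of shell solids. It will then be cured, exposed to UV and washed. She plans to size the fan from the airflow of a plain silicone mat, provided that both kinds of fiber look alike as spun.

Take the ZnO out of the shell and attach it after curing and washing. The fan calculation depends on that change.

Question 1. Why would the original plan give the wrong fan?

A plain mat would greatly overstate the flow through her filter. With 8 wt% ZnO in the shell, the cured, irradiated and washed product is almost airtight, probably because the pores between fibers narrow or close. Matching images offer no protection, since the fibers are smooth and free of beads while the PVP remains. Much of the ZnO is also rinsed out.

Question 2. How should she make the filter?

She should spin with a particle-free shell, collect at 100 °C, and maintain that temperature for a further 24 hours. Three rinses, each with 5 mL of ethanol, remove the shell. Next she should submerge a 6 cm mat in 9.1 mL of isopropanol holding 0.108 mg/mL ZnO and illuminate it for two hours at 365 nm and 5 mW/cm². The resulting nominal loading, around 4 wt%, kills bacteria under UV. The fibers still fuse in places, but more ZnO stays on and most mats keep roughly their original airflow. Raising the bath to 0.35 mg/mL would add dye degradation, which she does not need, and cost over half the tensile strength of a plain mat.

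Question 3. Which measurements should determine the fan?

She needs airflow through fully washed, treated mats at the intended operating pressure, measured before activity testing. Several plain controls belong alongside them, since even untreated mats differ widely. Multiplying flow per unit area, in L/(m²·s), by filter area, in m², gives the flow in L/s at that pressure. Particle capture must be measured separately. She should order the fan only once she has these values, sizing it for the less permeable of her acceptable filters.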